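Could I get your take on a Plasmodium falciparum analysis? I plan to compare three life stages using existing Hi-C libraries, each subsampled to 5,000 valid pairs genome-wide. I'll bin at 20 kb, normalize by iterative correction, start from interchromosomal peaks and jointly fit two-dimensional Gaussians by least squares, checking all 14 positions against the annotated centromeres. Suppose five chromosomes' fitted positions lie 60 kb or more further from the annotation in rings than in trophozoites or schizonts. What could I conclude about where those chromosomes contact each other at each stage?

I'll start with what subsampling leaves. A 23 Mb genome gives about 1,150 bins and roughly 600,000 interchromosomal bin pairs. Even if all 5,000 contacts were interchromosomal, a 100 kb square around a centromere pair would hold about 0.2 background contacts. Summed over thirteen partners, that is only two or three per chromosome, so modest enrichment barely defines a peak.

The preparation makes this worse. These centromeres are extremely AT-rich, so restriction digestion, PCR and mapping tend to underrepresent them. Iterative correction then upweights stray contacts in poorly covered bins, and least squares chases the resulting spikes. Errors of three bins are quite plausible.

Equal depth doesn't cancel this. If rings have weaker clustering or more random ligation, their fits will wander further even when the contact sites haven't moved. Joint fitting can also spread errors between chromosomes.

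I could conclude only that centromere localization is poorer in the ring library at this depth, possibly because clustering is weaker. It wouldn't show that those five chromosomes meet elsewhere. I'd refit at full depth, check the scatter across repeated subsamples, and compare pooled enrichment at annotated centromeres. Relocation would require a stable, enriched peak away from the centromere.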